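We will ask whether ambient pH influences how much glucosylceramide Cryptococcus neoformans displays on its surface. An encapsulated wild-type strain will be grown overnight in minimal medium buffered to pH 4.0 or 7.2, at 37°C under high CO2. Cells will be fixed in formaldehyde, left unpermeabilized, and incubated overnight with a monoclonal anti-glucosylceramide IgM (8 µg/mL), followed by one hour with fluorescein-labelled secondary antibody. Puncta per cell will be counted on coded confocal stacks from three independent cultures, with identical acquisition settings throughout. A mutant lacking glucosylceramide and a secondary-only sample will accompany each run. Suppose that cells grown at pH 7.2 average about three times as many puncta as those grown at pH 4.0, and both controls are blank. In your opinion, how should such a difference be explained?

I'll follow the lipid outward. Glucosylceramide is made internally and reaches the plasma membrane, and some travels in vesicles that lodge in the wall or escape into the medium. Shed material is lost in washing, and internal stores stay invisible without permeabilization. Formaldehyde doesn't anchor lipids well, but no detergent or extraction step is described. I am therefore counting retained lipid that an IgM can reach, clustered enough to form a spot. The blank controls support its identity.

My first worry is access, because the antibody must cross the capsule, and neutral pH with high CO2 favours capsule enlargement. Could that manufacture the difference? A thicker capsule should, if anything, hinder a bulky IgM at pH 7.2, which is the opposite of what is seen, and overnight incubation eases slow diffusion. Masking would require the thinly encapsulated acid-grown cells to hide about two-thirds of their sites. Wall remodelling could contribute, but I have no good reason to expect that much.

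Next I wonder whether more vesicles simply get trapped on their way out at pH 7.2. That is plausible, but lipid held in the wall is still surface lipid, so retention would be one route to greater display. It does stop me from inferring greater synthesis.

Finally, spots become a number per cell. Larger cells would need roughly 1.7 times the body diameter to triple the count through area alone, which seems unlikely and would be obvious in the stacks.

I would read the result as a real pH-dependent increase in accessible surface glucosylceramide at pH 7.2, with capsule masking more likely to understate it than create it. Threefold more puncta need not mean threefold more molecules. Measuring the lipid in cell pellets and culture supernatants would help distinguish greater production from redistribution or reduced shedding.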